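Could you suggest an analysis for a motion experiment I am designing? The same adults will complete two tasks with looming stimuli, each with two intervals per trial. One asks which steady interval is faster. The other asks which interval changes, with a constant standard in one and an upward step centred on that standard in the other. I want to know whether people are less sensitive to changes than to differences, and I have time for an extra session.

Express the change threshold as d, the end speed minus the standard. Your step is 2d, and using it would make people with identical sensitivity in both tasks appear around 1.4 to 2 times poorer at change. Fit the steady task against Δ, the test speed minus the standard, take both thresholds at 75% correct, and calculate d/Δ with a confidence interval. Present 2d as a labelled additional analysis.

If the interval sits above 1, report a cost beyond anything scoring creates. If the ratio is close to 1, that amounts to equal sensitivity only when people compare start or end speeds. I would expect them to with looming stimuli, but wasteful use of the step can give the same ratio.

Spend the extra session varying base speed widely between intervals, which makes start and end speeds unreliable. If performance collapses, take that as support for speed comparison, and read the original match accordingly. If it holds up, take that as a sign that people use the step, and report the match without claiming equal sensitivity.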